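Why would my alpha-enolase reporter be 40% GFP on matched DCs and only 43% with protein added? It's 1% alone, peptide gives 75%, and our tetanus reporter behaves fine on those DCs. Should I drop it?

Don't drop it yet. Your DCs are probably already presenting the epitope, since they make abundant alpha-enolase, so even a genuine autoreactive TCR can fail a fold-over-background test. Bovine enolase from FBS is another possible source, followed by cross-reactivity with another peptide or HLA allele.

In one experiment, test unloaded and loaded DCs with blocking antibody against the restricting HLA or its isotype, each at 10 µg/mL. Include DCs lacking that allele and matched DCs grown serum-free. Blocking of the unloaded signal and allele dependence support genuine TCR recognition but don't identify the peptide, while loss of signal without serum implicates FBS. Before claiming endogenous presentation, check donors sharing only that allele and look for a drop after partial ENO1 knockdown.

For a better window, try matched monocytes, PBMCs or B cells, which may give quieter baselines, or titrate the DCs down, then titrate protein. If background stays high, keep the reporter for peptide work. Recognition of naturally presented self antigen could be your most interesting result.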